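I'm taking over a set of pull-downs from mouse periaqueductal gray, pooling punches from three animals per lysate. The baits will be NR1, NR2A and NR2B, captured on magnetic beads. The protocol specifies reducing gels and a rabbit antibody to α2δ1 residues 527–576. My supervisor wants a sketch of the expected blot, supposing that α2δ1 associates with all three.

Before drawing, I notice that one short stretch must represent the protein in three kinds of company. Wherever a recognition site is obstructed in some forms of a target, those forms seem scarce. Some antibody fragments bind isolated HIV envelope subunits but leave the closed assembly bare, probably because neighbouring subunits are in the way.

Neighbours won't survive my denaturing gel, but attached sugars will, and each receptor subunit might favour a differently glycosylated pool. That is only a hypothesis, and it can't tell me which lanes would fade.

What is known for this antibody, on thin evidence, supplies the sketch: bands in input and NR2A, with little or nothing in NR1 and NR2B. A shared association would look NR2A-specific, oddly so, since assembled receptors contain NR1.

I'll therefore divide each eluate among replicate blots, adding antibodies to the α2 N terminus and δ1, with input and IgG on each. I expect N-terminal signal at 140–150 kDa with all three baits, and will call each associated when both added probes reproducibly beat IgG.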